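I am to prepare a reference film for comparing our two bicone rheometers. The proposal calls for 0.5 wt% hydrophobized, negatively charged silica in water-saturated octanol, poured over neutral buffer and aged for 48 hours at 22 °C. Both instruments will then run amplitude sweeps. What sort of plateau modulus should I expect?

Calling this a film assumes that everything resisting the probe belongs to the interface. When a method cannot separate incorporation from contact, it overstates incorporation. A protein freed by digesting a bacterial wall can look bonded to it when it was only trapped.

My bystander would be sediment. The interface can repel negative silica, yet water in octanol probably aggregates the particles and brings them down anyway. I may get no plateau, and blame the instruments for differences between two growing deposits.

Presaturation may hasten this by supplying water from the outset. I'll compare haze and supernatant concentration over 48 hours in dry, partly wet and saturated oil, and test adsorption by pendant drop against a blank. If haze and unchanged tension accompany a climbing modulus, I'll record probable sedimentation and won't report the sweeps as film properties.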